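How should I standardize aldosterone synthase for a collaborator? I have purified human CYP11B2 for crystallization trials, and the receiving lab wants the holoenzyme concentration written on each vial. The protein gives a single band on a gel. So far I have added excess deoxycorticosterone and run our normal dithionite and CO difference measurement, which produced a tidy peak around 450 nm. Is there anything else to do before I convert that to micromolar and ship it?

**Best answer:** Base the label on the substrate-saturated ferric spectrum. Like CYP11B1, your enzyme is only partially reduced by dithionite. The remainder binds no CO, so even a tidy difference peak undercounts it.

Add 400 µM 11-deoxycorticosterone to about 1 µM protein, with no reductant, and scan against matching buffer. Check that the maximum reaches roughly 392 nm, has no low-spin shoulder near 417 nm and is unaffected by extra steroid. With a 1 cm cuvette, multiply A393 by your dilution and divide by 0.096 to get stock µM. The coefficient is a generic P450 value, and inactive heme can contribute, so tell your collaborator how you measured it.

For a cross-check, try 5 mM Cymal-5 in place of steroid. It allows full conversion of wild-type CYP11B1 but still needs testing with CYP11B2. Add dithionite, scan, then add CO. If the absolute spectrum develops a 448 nm band with neither a residual 392 nm peak nor growing P420, subtract the pre-CO scan and use (ΔA450 − ΔA490) × dilution / 0.091. Otherwise, regard that result as a minimum.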